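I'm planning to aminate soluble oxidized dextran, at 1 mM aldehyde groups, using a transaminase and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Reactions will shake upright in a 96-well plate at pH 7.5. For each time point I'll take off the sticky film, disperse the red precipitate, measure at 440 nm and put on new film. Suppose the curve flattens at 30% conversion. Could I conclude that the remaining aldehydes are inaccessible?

A flat curve means that a reaction has stopped only if the instrument still counts everything made so far. That is doubtful whenever the reporter comes out of solution, since cloudy samples respond unevenly to added material and deposits can be carried off on anything you remove.

Your reporter is the red solid. In suspension it may read high or low, and any that splashes onto the film is lost at the next change. You could end up blaming dextran's structure for a ceiling created by handling.

The stickiness can be put to use. Seal 200 µL reactions with optically clear adhesive PCR film, read a baseline, and shake them upside down at 37 °C and 600 rpm. The precipitate forms a transparent layer on the adhesive. Calibrate with 0.1–1.0 mM pyruvate reacted to completion in the same way.

I wouldn't assume complete collection with your polymer, because oxidized polysaccharides can gel and hold color back. After the final reading, peel and rinse the film, stick it on a clean plate, and read film and liquid separately. Little color should remain in the liquid. Even a real plateau could reflect enzyme inactivation, so it wouldn't prove inaccessibility. To learn whether there is one at all, turn the plate upright at each time point, read through the original film, and return it to the shaker upside down.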